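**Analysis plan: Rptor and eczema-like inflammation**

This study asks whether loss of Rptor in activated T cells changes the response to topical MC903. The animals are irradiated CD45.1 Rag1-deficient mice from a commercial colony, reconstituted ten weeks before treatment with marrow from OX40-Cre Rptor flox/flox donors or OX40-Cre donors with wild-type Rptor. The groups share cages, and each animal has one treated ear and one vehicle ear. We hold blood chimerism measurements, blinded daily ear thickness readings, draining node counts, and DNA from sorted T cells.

Compare the two donor groups directly, using the standard analysis for an ear challenge, with no additional cohort to control for epidermal deletion.

Such a cohort matters when OX40-Cre floxed mice are themselves challenged. The knock-in recombines widely in healthy epidermis and hair follicles, so those animals may lack the gene in keratinocytes as well as T cells, and a skin defect can enlarge nodes and activate T cells secondarily. In this study, Cre and the floxed allele arrived only with the marrow. The keratinocytes belong to hosts that carry neither, so the problem does not arise.

The analysis will proceed as follows.

1. Confirm donor reconstitution from the blood measurements. Apply one exclusion threshold to both groups, fixed before unblinding, and report T cell numbers before treatment.
2. Verify Rptor deletion in the sorted T cell DNA, bearing in mind that cells which never activated the driver will retain the allele.
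3. Calculate each ear's change in thickness from baseline, and subtract the vehicle ear's change from the treated ear's change. The final day's value is the primary outcome.
4. Fit a linear model with donor genotype as the predictor, accounting for cage and, where several recipients share marrow, for individual donor. Report the difference with its 95% confidence interval.
5. Examine the time course with a mixed model that accounts for repeated readings from each mouse.
6. Compare draining node counts on a log scale, and label these results as secondary.
7. Attribute a difference between groups to loss of Rptor in donor-derived cells. Both groups received cells carrying the knock-in, so Cre itself is controlled.

The report will describe activated and regulatory T cells as the expected site of action. As with any marrow graft, a claim that excludes all other blood lineages would require transfer of purified T cells.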